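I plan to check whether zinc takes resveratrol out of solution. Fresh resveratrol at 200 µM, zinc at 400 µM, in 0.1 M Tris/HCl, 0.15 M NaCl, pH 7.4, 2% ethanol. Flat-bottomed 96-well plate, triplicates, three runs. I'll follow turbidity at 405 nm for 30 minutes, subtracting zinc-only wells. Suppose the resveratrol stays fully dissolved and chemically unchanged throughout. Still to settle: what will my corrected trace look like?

The reader counts both absorbed and scattered light, and the zinc-only blank will not remove any absorbance from resveratrol itself. Could that pass for turbidity? Resveratrol absorbs strongly at about 305–320 nm, but the band has fallen to almost nothing by 405 nm, which is why fresh solutions look colourless. Its phenolate absorbs at longer wavelengths, but with a first pKa near 9, only a few percent is ionized at pH 7.4. At 200 µM and a path of roughly half a centimetre, any remaining tail should be close to the plate's background variation. It would also be constant, since yellow oxidation products cannot accumulate if the compound stays unchanged.

With everything dissolved, there are no resveratrol particles to scatter light. Subtracting the zinc-only wells removes the contributions from the plate, buffer and any slight zinc haze common to both.

The corrected trace will be flat and essentially at zero for the full 30 minutes in all three runs, with well-to-well scatter of roughly a few thousandths of an absorbance unit.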